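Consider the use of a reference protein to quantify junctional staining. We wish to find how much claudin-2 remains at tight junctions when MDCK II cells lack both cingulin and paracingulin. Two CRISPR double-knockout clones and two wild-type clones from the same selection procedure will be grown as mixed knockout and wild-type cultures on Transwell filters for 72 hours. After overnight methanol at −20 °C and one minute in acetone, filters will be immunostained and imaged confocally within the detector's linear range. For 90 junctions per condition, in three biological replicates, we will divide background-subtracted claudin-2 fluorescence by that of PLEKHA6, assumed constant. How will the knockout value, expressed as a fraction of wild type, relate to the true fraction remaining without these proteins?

Your normalised value equals the true claudin-2 fraction divided by any fold change in junctional PLEKHA6, so the reference deserves a look first. If PLEKHA6 fell by 30%, a true fraction of 0.5 would read as about 0.7. However, PLEKHA6 is associated with adherens junctions, which persist without cingulin and paracingulin, and I see no strong reason to expect a loss that large. Your mixed cultures also let you check this directly by comparing raw PLEKHA6 intensity in neighbouring knockout and wild-type cells, which share fixation, staining and imaging conditions.

Clonal variation is the other consideration, since claudin-2 expression does vary among MDCK cells. To produce a substantial false effect, though, both knockout clones would have to differ by chance in the same direction from both wild-type clones. Your wild types went through the same selection, which accounts for systematic effects of cloning, and a single unusual clone would show up as disagreement within its genotype. Two clones each cannot exclude coincidence, especially for a small difference, but it is an unlikely explanation for a concordant change well beyond the spread between clones.

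I would expect the knockout-to-wild-type ratio to approximate the true fraction of junctional claudin-2 remaining, without a predictable bias in either direction. A value of 0.4 would mean that roughly 40% remains. Identify the genotypes by cingulin or paracingulin staining and compare junctions between two knockout cells with those between two wild-type cells, since mixed borders contain contributions from both. Show the clones separately so that readers can see how tightly the fraction is defined.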